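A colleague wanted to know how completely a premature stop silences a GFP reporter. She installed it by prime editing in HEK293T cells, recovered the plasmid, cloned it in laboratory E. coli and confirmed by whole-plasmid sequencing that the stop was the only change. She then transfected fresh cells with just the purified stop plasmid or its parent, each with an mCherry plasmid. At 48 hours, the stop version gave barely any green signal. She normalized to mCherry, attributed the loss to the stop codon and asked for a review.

Her interpretation is sound. The question to ask of any prime editing fluorescence assay is whether the measured cells contain an editor aimed at the reporter. When they do, the nickase can suppress protein without installing anything, even with mRNA unchanged. One then measures that background using the same pegRNA and a nickase without reverse transcriptase, and obtains efficiency from sequencing.

Here, the measurement was made in fresh cells given purified, cloned plasmid. They never received an editor or a guide, so targeting cannot contribute, and a nickase group would control for nothing. The two reporters differ only by the stop. She can finish with the standard analysis.

1. She should transfect equal amounts of each reporter with a fixed amount of mCherry plasmid on at least three days. Using independent DNA preparations guards against one poor batch.
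2. Each run should include untransfected and single-color cells to establish autofluorescence and compensation.
3. At 48 hours, she should select live, single, mCherry-positive cells, applying identical gates and instrument settings throughout. Gating on green would discard the very cells she needs.
4. After subtracting autofluorescence, she should divide green intensity by red for each sample to allow for differences in delivery.
5. The fractional loss is then 1 − S/W, where S is that ratio for the stop plasmid and W is the ratio for its parent. She should calculate it within each run and report the mean and spread.
6. If the remaining green cannot be distinguished from that of cells given mCherry alone, she should describe it as undetectable under these conditions.

The resulting figure says how much fluorescence the stop removes from a plasmid known to carry it, which is exactly what she set out to learn. Her conclusion can go forward with the parent plasmid as its comparator.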